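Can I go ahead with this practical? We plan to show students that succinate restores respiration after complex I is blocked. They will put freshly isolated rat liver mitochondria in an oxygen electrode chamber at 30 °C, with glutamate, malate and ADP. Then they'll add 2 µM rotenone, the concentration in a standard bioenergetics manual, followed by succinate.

Best answer: You're taking a dose from a book, so it's fair to ask what material the book had in mind. A recipe assumes the sensitivity of whatever it was developed on, and fails when yours differs. With BAY 87-2243, a dose that silences complex I in human cancer cells can be twentyfold too low in mouse melanoma cells, so a supposedly blocked sample keeps respiring.

But rotenone on rat liver mitochondria is the classic textbook preparation, and 2 µM is comfortably saturating there.

Finding the lowest dose that abolishes uncoupled respiration, and testing it on knockouts, is the job you take on when moving a complex I inhibitor into a new cell model. Your inhibitor and preparation are long established together. Use the manual's dose. Respiration should nearly stop, then resume with succinate.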